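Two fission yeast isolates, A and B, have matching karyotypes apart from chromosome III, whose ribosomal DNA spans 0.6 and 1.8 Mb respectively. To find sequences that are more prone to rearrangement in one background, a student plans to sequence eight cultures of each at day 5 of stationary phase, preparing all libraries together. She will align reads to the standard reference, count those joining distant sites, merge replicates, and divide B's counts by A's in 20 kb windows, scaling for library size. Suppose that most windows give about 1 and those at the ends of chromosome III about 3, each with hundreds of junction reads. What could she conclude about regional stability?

Let's follow a cell of each isolate into the flask. Its ribosomal DNA sits in tandem arrays at both ends of chromosome III, and the B cell carries three times as much as the A cell. As glucose runs out and division stops, suppose every repeat faces the same chance of breaking and misjoining. B then collects three times as many ribosomal junctions simply because it has more repeats.

Now we extract and align that DNA. The reference contains only a few representative repeats, so reads from the whole array pile into the same terminal windows. A nominal 20 kb window thus samples three times as much DNA in B. Scaling for library size barely touches this, since the extra 1.2 Mb enlarges the genome by only about 9%. We expect roughly 1 in most windows and 3 at those ends, exactly as observed.

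Could the arrays also expand during the five-day wait? They can change size, but a large expansion across a mostly non-dividing population is unlikely, and the starting difference already explains the result. Some cells will also die while waiting, and their degraded DNA can form chimeras during library preparation. Those could be a large share of the counts, and they too would scale with the amount of ribosomal DNA. Hundreds of reads make the ratio fairly precise without telling us where the joins formed.

So she has no evidence that B's chromosome III ends are less stable per unit of DNA. We would divide each window's junction count by its ordinary read depth in the same day 5 library, treating multiply mapped reads consistently, and then compare isolates. The terminal ratio should fall to about 1. B might experience more ribosomal events per cell, but these data show no region that is intrinsically more prone to rearrangement in either background.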